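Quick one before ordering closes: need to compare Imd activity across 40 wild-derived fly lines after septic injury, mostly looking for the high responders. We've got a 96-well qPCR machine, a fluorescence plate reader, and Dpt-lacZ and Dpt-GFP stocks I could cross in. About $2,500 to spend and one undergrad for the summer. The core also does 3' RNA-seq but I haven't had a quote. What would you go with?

I'd use qPCR for Diptericin and Attacin D (AttD) directly on the wild lines. Reporter crosses cost a generation and measure F1 heterozygotes, masking recessive variation.

1. Prick age-matched flies of one sex with Ecc15 at about OD600 100, and freeze them after six hours at 25 °C.
2. Collect three pools of eight flies per line on separate days, plus one uninjured pool, for 160 samples. Randomise the order and include a common reference line in every batch.
3. Measure DptA, AttD and rp49 in duplicate 10 µl reactions, which takes about twelve plates. Check the primer sites for polymorphisms, since mismatches distort rankings.
4. Rank by infected ΔCt, because near-zero baselines make fold changes noisy. After a strong infection, Diptericin can miss high responders that AttD reveals. This varies between labs and may not hold for Ecc15, so first check which better separates a derepressed pirk mutant from wild type, or which still rises with dose.
5. Retest the top five to eight lines at 3, 6 and 24 hours, adding Drosocin to confirm a pathway-wide effect.

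Today, order 100 to 200 ml TRIzol, DNase, reverse transcription reagents for 250 samples, 10 ml SYBR mix, primers, plates and seals. With economical brands that should roughly fit, but total it first. Have the undergrad practise pricking until replicates agree.

If reagents come in over budget, cross in Dpt-lacZ, screen lysates enzymatically and confirm hits by qPCR. It's generally more sensitive than GFP in autofluorescent flies, though either could share Diptericin's blind spot. RNA-seq on everything will probably exceed your budget, but get a quote for the extreme lines.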